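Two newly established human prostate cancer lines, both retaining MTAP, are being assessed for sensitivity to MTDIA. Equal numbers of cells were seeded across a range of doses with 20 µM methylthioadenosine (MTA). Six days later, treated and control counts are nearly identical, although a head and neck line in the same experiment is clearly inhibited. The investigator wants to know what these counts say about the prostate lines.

Suppose that controls grow as N0 × exp(kt). In a simplified model, dose c reduces the growth rate by d(c), but only after a lag L. The lag might reflect increased MTAP production, although this is unproven. The treated-to-control ratio is then R = 1 until L, and afterward R = exp[−d(c)(t − L)].

Setting R = 0.5 gives d(IC50) = ln 2/(t − L). Before the lag ends, no dose halves the count. Afterward, progressively weaker effects suffice, so a flat day-6 curve can become a nanomolar IC50 by day 12. Replication cannot remove L, and the positive control has its own lag.

The experiment must therefore vary time. Count on days 4, 8 and 12, continuing while the IC50 falls appreciably, since few lines underpin this schedule. Because d also depends on MTA, which leaks from cells, test 0, 10 and 20 µM, replenishing medium and compounds every 48 hours. Replate to keep k steady, divide counts by the product of the fractions previously retained, and normalize to matching MTA-only cultures. Declare a line nonresponsive only if R stays near 1 throughout.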